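Why would a yeast deletion strain from a library survive an overnight drug treatment that kills the same mutant made afresh? Repeated growth has probably favored cells with compensating mutations. The label remains accurate, and the original screening defect may persist, but propagation can change which cells a stock contains.

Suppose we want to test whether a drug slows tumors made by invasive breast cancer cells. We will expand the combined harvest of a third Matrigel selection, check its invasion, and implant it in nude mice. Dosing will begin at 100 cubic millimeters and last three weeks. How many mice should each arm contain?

The number depends on what survives the growth before dosing, since the best multipliers inherit any population. Tumor establishment corresponds to library passaging, and parental-like cells to the compensated yeast. These need no new mutation, however, so a fresh pool is no cure. We could measure their drug response very precisely and assign it to invaders.

Even a line that stays invasive for months can yield tumors composed almost wholly of parental-like cells. Size the study after a pilot:

1. Find a heritable marker, such as DNA content, that distinguishes the selected cells.
2. Compare their share of the inoculum with their share of human nuclei in each pilot tumor at dosing size.
3. If they persist, calculate group sizes and track composition in both arms. Otherwise, clone them, retest invasion, and first establish whether they form tumors alone.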